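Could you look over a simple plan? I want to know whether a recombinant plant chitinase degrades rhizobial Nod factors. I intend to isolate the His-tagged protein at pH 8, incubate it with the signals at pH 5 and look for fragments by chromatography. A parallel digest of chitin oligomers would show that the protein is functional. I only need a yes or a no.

Your design can deliver a yes, but its no would be unreliable. An enzyme that cuts Nod factors can yield no detectable fragments under those conditions and still digest oligomers.

Divide one pellet in two. Purify one portion your way, and extract and elute the other at pH 7.5. Straight after elution, mix the latter with an equal volume of glycerol and bring it to pH 7.0. Use it fresh to be safe. Incubate equal amounts of each preparation with Nod factor for 12 hours, in both pH 5 acetate and pH 7 phosphate, with empty-vector and oligomer controls. Verify fragments by mass spectrometry.

If assay acidity is the obstacle, both preparations should do better at pH 7. If the usual purification costs activity, the new preparation should lead in the same buffer. If turnover is merely slow, it may take more enzyme to see anything.

Use whichever conditions show cleavage, keeping yours in a tie. Answer no only after also trying a larger dose, other Nod factors and a proven hydrolase such as MtNFH1.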